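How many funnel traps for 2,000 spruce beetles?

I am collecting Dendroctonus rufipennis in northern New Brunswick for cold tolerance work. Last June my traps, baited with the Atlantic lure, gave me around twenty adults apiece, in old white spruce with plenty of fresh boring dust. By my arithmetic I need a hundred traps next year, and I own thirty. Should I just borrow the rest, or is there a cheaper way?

Best answer: Trap counts reflect how well the bait suits the local population, and spruce beetle pheromones vary from place to place. Despite its name, the Atlantic lure is a poor match for eastern production. Use MCOL, seudenol and spruce terpenes, leaving out frontalin. Expect several times the catch, possibly tenfold, so thirty traps might suffice. Evidence comes from few sites, so check early in the flight with ten randomized blocks of three: Atlantic, this blend, and this blend plus frontalin, all with identical terpenes. Then rebait everything with the best.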